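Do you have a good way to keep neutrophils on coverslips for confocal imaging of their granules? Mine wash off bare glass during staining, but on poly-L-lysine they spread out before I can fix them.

Fix them in suspension first, then stick them down. Add an equal volume of 8% paraformaldehyde in PBS, leave for 15 to 20 minutes at room temperature, and wash. Settle about 200,000 cells onto each 12 mm poly-L-lysine coverslip for 30 minutes, or spin them on in a 24-well plate at 200 g for five minutes. Use protein-free PBS here, because BSA or serum competes for the coating.

If they still lift, fix for another five minutes on the glass, or stain entirely in tubes. A cytospin also holds them well, but flattens them.

For granule staining, try 0.1% saponin in all antibody and wash steps. Pipette down the well wall, and use a nonhardening mountant with a thin spacer to keep the cells round.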